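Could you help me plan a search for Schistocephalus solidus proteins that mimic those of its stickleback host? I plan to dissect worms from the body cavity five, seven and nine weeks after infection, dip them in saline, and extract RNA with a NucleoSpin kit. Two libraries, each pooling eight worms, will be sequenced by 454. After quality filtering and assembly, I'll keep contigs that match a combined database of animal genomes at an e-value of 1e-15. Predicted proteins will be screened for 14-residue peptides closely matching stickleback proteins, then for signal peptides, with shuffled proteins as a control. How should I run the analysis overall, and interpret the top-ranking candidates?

Your worms come with something the shuffled proteins lack: contact with fish. A saline dip will leave some adherent leukocytes, blood and peritoneal tissue, whose RNA will be extracted too. It may be a tiny fraction of the total, but a few long 454 reads can make a contig, and pooling lets one dirty worm affect a library. Your animal database filter will retain those contigs, and the peptide screen will rank them highest because they match stickleback perfectly. Secreted fish proteins also pass the signal peptide screen. Since true mimics should be rare, a few dozen host contigs could fill your shortlist.

Shuffling also removes common ancestry. Conserved proteins, including secretory chaperones and proteases, can share 14-residue stretches across animals without any mimicry. Real sequences will therefore beat shuffled ones even if the worm mimics nothing.

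I would wash the worms thoroughly, sample internal tissue where size permits, and compare reads and contigs with stickleback and tapeworm genomes at the nucleotide level before translation. Set aside sequences nearly identical to fish over long stretches, especially across synonymous sites and untranslated regions, which protein mimicry would not preserve. Check for chimeric contigs too. Then run the peptide screen with free-living flatworms as control queries and non-host vertebrates as control targets, discounting broadly conserved matches. Apply signal peptide prediction last, treating contigs with incomplete 5′ ends as unresolved.

As planned, your top candidates will most likely be stickleback transcripts, followed by conserved proteins. A credible mimic is a host-like segment within an otherwise clearly tapeworm gene, with that segment absent from free-living relatives. Confirm each in parasite genomic sequence, ideally by PCR from coracidia that have never encountered a fish, before testing secretion or function.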